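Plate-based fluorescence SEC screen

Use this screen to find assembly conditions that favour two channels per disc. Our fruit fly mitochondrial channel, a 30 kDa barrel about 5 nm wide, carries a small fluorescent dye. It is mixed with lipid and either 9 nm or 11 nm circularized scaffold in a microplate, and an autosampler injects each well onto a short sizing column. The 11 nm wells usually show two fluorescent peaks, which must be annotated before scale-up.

1. Subtract 2 nm from the disc diameter. If two barrels span that width, expect crowding, because the closed belt makes extra protein displace lipid.

2. For the 11 nm wells, tentatively score the later peak as two channels, since losing lipid makes the disc more compact.

3. Never borrow annotations from the 9 nm wells, whose single-channel discs can share that retention time.

4. Scale up both peaks separately and count barrels by cryo-EM, because support for this reversed order is still sparse.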